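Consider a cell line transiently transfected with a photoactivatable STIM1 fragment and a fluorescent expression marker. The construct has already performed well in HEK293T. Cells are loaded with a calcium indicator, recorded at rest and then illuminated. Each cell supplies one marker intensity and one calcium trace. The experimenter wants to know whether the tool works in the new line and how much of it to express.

Start with how the signal arises. Transfection gives each cell a different amount of actuator, A. The actuator conducts no calcium itself. It opens Orai, present in an amount C set by the cell, so the response is some function R(A, C).

Adding DNA raises A without supplying more C. Choosing bright cells likewise favors a high A/C. Both practices assume that R rises and then levels off, but nothing guarantees this. Surplus actuator might interfere with scarce channels, or its dark activity might inactivate them or raise resting calcium. These mechanisms are untested, yet R can fall with A in a β-cell line even when HEK293T responds almost uniformly. An average over bright cells can thus condemn a working tool.

The procedure follows from this reasoning.

1. Since balance appears to matter, make C rise with A. Compare the actuator alone against actuator and Orai on one transcript. Pair human with human or fly with fly, because mixed pairs fail.
2. Since the shape of R is unknown, sample every expression level and retain nonresponders.
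3. Since measuring light can activate the tool, use a red indicator and a near-infrared marker. With Fura-2, treat only the first ratio frame as resting.
4. Since responses develop over time, calculate R = (F − F0)/F0 at a fixed delay, with F0 the unstimulated signal. Begin near 100 seconds for the human actuator or 15 for the fly pair.
5. Since either direction is possible, plot R against marker intensity, inspect the curve and test the correlation two-sided.
6. Since F0 is the denominator, plot it against intensity as well. Check leak separately through nuclear NFAT in cells fixed in darkness.
7. If R declines, lower expression or supply the channel at a modest dose. Success means that bright cells recover and R becomes roughly independent of expression.

The decline is documented in only one line, so its presence and steepness must be measured in yours.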